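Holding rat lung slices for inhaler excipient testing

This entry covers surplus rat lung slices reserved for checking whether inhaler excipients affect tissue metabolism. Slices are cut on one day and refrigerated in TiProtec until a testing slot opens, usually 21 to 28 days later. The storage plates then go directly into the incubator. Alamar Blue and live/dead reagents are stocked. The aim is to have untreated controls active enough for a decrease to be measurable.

1. Prepare TiProtec both without chelators and with fresh 100 µM deferoxamine plus 20 µM LK 614. Do not assume that the complete recipe is safer. In human lung slices handled this way, chelators can lower activity about twofold by week three and fivefold by week four. That evidence is narrow, and rat tissue may differ.
2. Rest slices overnight, read baseline Alamar Blue, and randomize punches from each slice between solutions, so that animal and regional differences do not decide the outcome.
3. Refrigerate punches in 500 µL with 1% penicillin/streptomycin for the entire planned wait. A two-week pilot can end before any difference appears.
4. Give them three hours at 37 °C in the same liquid, because harm may develop during warming.
5. Incubate triplicates with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Compute 100 × (stored − blank) / (baseline − blank) to make animals comparable.
6. Adopt the solution with higher retention. Never choose by live/dead staining, which can score tissue as viable after most of its metabolism has gone.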